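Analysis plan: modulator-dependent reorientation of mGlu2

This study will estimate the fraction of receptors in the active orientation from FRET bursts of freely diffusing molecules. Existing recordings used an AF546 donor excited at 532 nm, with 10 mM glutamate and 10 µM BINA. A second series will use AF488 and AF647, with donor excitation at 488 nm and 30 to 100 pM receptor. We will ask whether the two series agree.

The AF488 series will use 1 µM BINA, with glutamate and solvent fraction unchanged. Carrying over 10 µM would add fluorescence under blue excitation, and background correction cannot rescue undetected bursts. We expect the reduced dose to preserve both burst visibility and complete reorientation.

Support for this choice is limited to one setup, so two checks will precede analysis. Protein-free ligand blanks must fall well below the burst-search threshold, and the AF546 reorientation sensor must show equivalent activation at both doses. We will then compare state populations, stating each series' dose.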